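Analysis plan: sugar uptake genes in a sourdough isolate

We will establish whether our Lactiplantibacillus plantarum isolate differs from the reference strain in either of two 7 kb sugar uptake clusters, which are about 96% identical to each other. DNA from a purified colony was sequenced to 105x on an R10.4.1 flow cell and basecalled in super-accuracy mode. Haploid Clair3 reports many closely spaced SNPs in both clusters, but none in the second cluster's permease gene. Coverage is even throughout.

The permease will be classed as unresolved until checked directly. In long, variant-dense repeats, reads can swap copies, diluting real SNPs until Clair3 omits them while coverage stays level.

We will compare allele fractions in both clusters with single-copy noise, flagging mixtures that include the other cluster's base. We will also run Medaka with the matching basecaller model, although evidence for its advantage is limited. The deciding test will be a consensus for each cluster, built from reads extending well into unique flanks. Identity requires ample anchored reads with nearly uniform reference support.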